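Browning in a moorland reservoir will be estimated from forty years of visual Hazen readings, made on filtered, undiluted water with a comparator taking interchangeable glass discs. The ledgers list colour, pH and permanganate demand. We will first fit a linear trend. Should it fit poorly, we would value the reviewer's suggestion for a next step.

Interchangeable discs mean that the instrument's reach depends on accessories, which the ledgers don't list. Samples beyond an instrument's reach tend to be entered at its top value or omitted, so acquiring a higher range can look like an increase. If early analysts had only a pale disc, peaty water would read low, and a more flexible curve would merely fit the false browning better.

I can only suspect that here. It probably affects some Forel-Ule records, where crews may have used Forel classes 1-11 without Ule classes 12-21. The warning there is a year whose turbid samples almost never reach 12, and such periods are excluded.

Use permanganate demand as your independent guide. Count each year's high-demand samples, and estimate from known full-range years how many should exceed the pale disc's limit. If many should and hardly any do, particularly with readings heaped at that limit, exclude the entire period and refit, even with no record of a disc purchase.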